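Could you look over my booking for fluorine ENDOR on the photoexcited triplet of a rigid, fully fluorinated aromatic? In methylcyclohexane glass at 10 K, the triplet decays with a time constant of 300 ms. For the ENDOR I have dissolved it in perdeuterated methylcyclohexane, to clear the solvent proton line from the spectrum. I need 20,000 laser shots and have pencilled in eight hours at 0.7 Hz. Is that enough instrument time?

Ask for about twelve hours plus setup, because the triplet may live longer in your new solvent. Its total decay rate is only about 3 s⁻¹, and part of that can come from the surrounding glass, even though the molecule carries no hydrogen. Deuteration can shrink that part.

1. Budget for 1.4 times the old lifetime, or 420 ms. This allowance is borrowed from scant fullerene evidence, and your compound could change by more or less.

2. For 1% carryover between shots, use f ≤ 1/(τ ln 100). That gives about 0.5 Hz, or eleven hours of shots.

3. Before starting ENDOR, measure the actual lifetime. Flash at 0.25 Hz and step the delay between laser and echo sequence out to 3 s. Fit the slow absorptive tail apart from the initial polarization decay. The tail represents the lifetime only if spin–lattice relaxation is much quicker.

4. Put the measured value into the formula, and verify that running half as fast leaves the signal per shot and the lifetime unchanged.

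Let that measurement decide the final schedule.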